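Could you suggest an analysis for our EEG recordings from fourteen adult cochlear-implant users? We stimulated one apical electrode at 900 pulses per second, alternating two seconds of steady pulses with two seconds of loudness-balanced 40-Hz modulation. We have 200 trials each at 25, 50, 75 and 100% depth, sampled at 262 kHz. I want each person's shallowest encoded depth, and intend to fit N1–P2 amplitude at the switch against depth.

Drop that fit. The cortical change response usually vanishes below full depth even when modulation is still encoded, so your thresholds would be inflated or indeterminate. Test the 40-Hz steady-state response within the same trials.

1. Take the mastoid opposite the implant, referenced to Cz. Before filtering, interpolate linearly from 100 µs before each pulse onset to 900 µs after.

2. Confirm that what remains is neural, since artifact can also reach significance. In everyone, record five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. Regress unwrapped phase lag in degrees on frequency. Slope/360 gives latency in seconds: expect 30–50 ms. Near zero means artifact, making that person unmeasurable.

3. At each depth, discard the 5% of modulated segments with the largest peak-to-peak amplitudes. Test the remaining complex 40-Hz Fourier coefficients against zero with Hotelling's T².

4. Report the shallowest depth with p < 0.05 as an upper bound on encoding threshold, alongside the noise, and flag failures at deeper modulations. This bound is not a validated perceptual threshold.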